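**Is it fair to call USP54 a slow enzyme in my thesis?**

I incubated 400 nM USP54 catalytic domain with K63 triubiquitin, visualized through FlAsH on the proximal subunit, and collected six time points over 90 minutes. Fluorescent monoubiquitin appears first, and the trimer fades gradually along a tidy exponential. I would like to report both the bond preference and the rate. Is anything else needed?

A slow, tidy decay can come from a sluggish enzyme or from one held back by its assay. FlAsH impairs USP54, so your curve cannot support calling it slow.

Repeat the experiment with rebuilt chains, using TAMRA–maleimide on one cysteine at the proximal ubiquitin's C terminus. Before optimizing enzyme levels for that substrate, verify by Coomassie that it is cleaved as quickly as dye-free trimer. Take both thesis conclusions from the repeat. If time is short, unlabeled chains alone provide an approximate rate, though they cannot reveal bond preference.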